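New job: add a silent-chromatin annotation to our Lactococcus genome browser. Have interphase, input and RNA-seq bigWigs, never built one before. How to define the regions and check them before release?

I'd call extended regions of enrichment and of depletion from interphase versus input, then label those with low RNA-seq signal as candidate silent chromatin. You need both steps because RNA polymerase also pulls DNA into the interphase, and you have no polymerase ChIP to subtract. Call both signs because some silencer-DNA complexes are depleted from the interphase, and you can't assume which way Lactococcus will go.

First confirm that the bigWigs share an assembly, strain and growth condition, and contain coverage that hasn't already been log-transformed. Scale for depth and calculate log2 interphase over input in 10 to 25 bp bins, using deepTools bigwigCompare with a small pseudocount. Mask bins with poor input coverage, rRNA operons and repeated insertion sequences, and treat plasmids separately.

Smooth with a rolling median of about 500 bp. As starting settings, keep stretches of at least 1 kb above the 90th percentile for a strict set and the 75th for a loose set, bridging gaps under about 200 bp. Multiply the scores by minus one, recompute the cutoffs and repeat, keeping the two classes separate. If you have replicates, call each separately and keep regions found in at least two. Then label a region silent if its RNA coverage, summed over both strands, is in the bottom quarter for similarly sized windows. Split regions that contain a clearly active gene.

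Before release, check that each class has lower expression than randomly placed regions of the same lengths. Do this before the RNA filter, or the test is circular. Vary the thresholds to see which calls persist, and inspect about twenty by eye. Prophages and AT-rich islands are plausible hits, so see which sign they take. Ribosomal protein and glycolytic genes should be absent from the silent set. If active genes dominate the initial calls, mask them and recalculate the cutoffs. If the association stays weak, release the track simply as interphase enrichment or depletion. The full IPOD-HR pipeline is the better route if you later get raw reads and matching polymerase ChIP.

Publish a bigBed beside the ratio track, recording the condition, thresholds and sign, and noting that depleted regions need binding or deletion data to confirm occupancy. Include the mask too, so users can tell unassessed DNA from DNA with no call.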